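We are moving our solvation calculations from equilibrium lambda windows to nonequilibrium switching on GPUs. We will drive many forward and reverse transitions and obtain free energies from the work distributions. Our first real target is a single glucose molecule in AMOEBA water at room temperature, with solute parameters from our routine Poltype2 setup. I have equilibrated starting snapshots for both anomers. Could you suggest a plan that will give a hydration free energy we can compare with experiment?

The natural first move is to take the parameters as given and lengthen the switches until the work distributions overlap. You do need overlap, but a converged answer could still be 4–6 kcal/mol less negative than the customary experimental figure. Routine AMOEBA preparation cuts hydroxyl oxygen quadrupoles to 60–70% of their gas-phase size. That suits the small alcohols it was fitted to, but it weakens hydrogen bonding all around glucose. The error belongs to the model, so any switching protocol inherits it.

1. Recover the unscaled Poltype2 multipoles, or regenerate them. The targets below assume grid-based distributed multipole analysis and need rechecking otherwise.
2. Make sure the file your GPU code actually loads has 100% of each oxygen quadrupole. If it holds 70%, divide all components of those quadrupoles by 0.7. Apply no extra factor to hydrogens. This is the decisive step.
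3. Re-equilibrate and collect fresh snapshots if anything changed.
4. Run both directions for three legs, and use the Bennett acceptance ratio to obtain each free energy of removal. Call vacuum electrostatics A, aqueous electrostatics B, and solute–water van der Waals interactions C. The hydration free energy is A − B − C.
5. Do the whole calculation three times independently. Bootstrapping one set of work values tends to flatter the precision.
6. Combine α and β in a 36:64 ratio. Expect roughly −26 kcal/mol for β.

The usual benchmark, about −25.5 kcal/mol, is uncertain because glucose has so little vapor pressure. Use equilibrium trajectories for further checks. Look for around 11 sugar–water hydrogen bonds (within 3.5 Å and above 145°) and donor lifetimes of about 8 ps, which is somewhat long for α. At 0.1 mol/kg, diffusion should approach 6.6 × 10⁻¹⁰ m²/s after finite-size correction. Radial distribution functions will barely distinguish the parameter sets.

Validate again before exceeding about 0.5 mol/kg, since restoring the quadrupoles worsens diffusion in concentrated solutions.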